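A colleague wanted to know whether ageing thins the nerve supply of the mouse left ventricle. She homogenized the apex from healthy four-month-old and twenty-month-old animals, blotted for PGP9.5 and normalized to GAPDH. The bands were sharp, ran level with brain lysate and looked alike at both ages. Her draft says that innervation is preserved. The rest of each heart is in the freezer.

That band pools protein from every cell, and cardiomyocytes make PGP9.5 (UCHL1) too. They supply roughly three quarters of it in healthy mouse myocardium, so substantial nerve loss could pass unnoticed. That share rests on limited evidence in young mice, and checking it in old ones would take myocyte-specific knockout tissue. Her conclusion is unsupported. She should section matched frozen regions, check fiber preservation, and co-stain PGP9.5, troponin T and tyrosine hydroxylase. She can then compare fiber area outside myocytes per myocardial area, with one value per heart and myocyte size reported alongside.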